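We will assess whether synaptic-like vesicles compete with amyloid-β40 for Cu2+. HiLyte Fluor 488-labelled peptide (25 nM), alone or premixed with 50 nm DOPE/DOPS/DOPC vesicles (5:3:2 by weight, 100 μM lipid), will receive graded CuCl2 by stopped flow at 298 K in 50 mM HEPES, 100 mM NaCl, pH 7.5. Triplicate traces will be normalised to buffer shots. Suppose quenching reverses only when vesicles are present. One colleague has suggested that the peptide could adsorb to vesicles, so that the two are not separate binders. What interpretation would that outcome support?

Cu2+ quenches the label when it binds the peptide, so a fall in fluorescence followed by recovery means that the peptide captures copper and then loses it. Recovery only with vesicles identifies them as the acceptor.

Adsorption would undermine this reading if much of the peptide sat on the membrane. However, monomeric amyloid-β40 is net negative at pH 7.5 and binds weakly to fluid, anionic bilayers in 100 mM salt, so at only 100 μM lipid most should remain free. Adsorption also pushes in the wrong direction, since holding the dye beside a copper-loaded surface would tend to sustain quenching. Any steady effect of premixing on brightness is removed by normalising to buffer shots. Meanwhile, outer-leaflet phosphatidylserine, at roughly 15 μM, exceeds peptide about 600-fold, giving ample capacity to take up copper.

We will therefore read reversal as evidence that the vesicles compete with amyloid-β40 for Cu2+, with copper binding the peptide first and then redistributing to the membranes.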